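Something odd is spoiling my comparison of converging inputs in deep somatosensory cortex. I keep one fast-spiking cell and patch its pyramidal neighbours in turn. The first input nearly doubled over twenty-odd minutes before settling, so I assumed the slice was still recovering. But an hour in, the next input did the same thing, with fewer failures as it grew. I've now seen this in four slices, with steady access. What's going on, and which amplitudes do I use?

This is most likely run-up from presynaptic dialysis, to which layer 5A inputs onto fast-spiking cells are prone. The clock restarts with each new pyramid, which argues against slice recovery or postsynaptic washout, and fewer failures suggest increased release. Paired-pulse ratio should fall too.

1. For existing data, use the first two or three minutes after each presynaptic break-in as your best estimate of native strength. Compare plateaus (after about 30 minutes) separately, and never mix early and late values.

2. To confirm it, keep a settled pyramid and patch a fresh interneuron, which should not restart the growth. Also test a new input briefly, pause for 20 minutes, and retest. Growth without stimulation argues against activity-dependent potentiation.

3. In future, fire the pyramids in loose or perforated patch, where responses should stay steady, and go whole-cell afterwards for identification. Otherwise, keep the same early window and use finer pipettes to slow dialysis.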